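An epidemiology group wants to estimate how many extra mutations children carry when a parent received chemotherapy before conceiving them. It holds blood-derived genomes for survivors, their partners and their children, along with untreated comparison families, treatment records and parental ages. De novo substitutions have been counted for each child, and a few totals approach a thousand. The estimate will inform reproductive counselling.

The estimate depends on what each count contains, so begin with the reads.

Suppose a parent is heterozygous at a site, but a fraction f of their blood cells has deleted the copy bearing the alternate allele. At normal depth D, we expect D/2 reference reads and D(1 − f)/2 alternate reads. With D = 40 and f = 0.95, that is twenty and one. Depth passes, yet the Poisson chance of no alternate read is exp(−1), over a third.

If the child inherits that haplotype, with H variants absent from the other parent, then approximately:

observed count = true count + H × exp[−D(1 − f)/2].

The second term can reach hundreds. An extra thousand calls among a hundred exposed children would add ten to their mean, mimicking a treatment effect. Validation in the child removes none of them. However, the term is zero outside the deletion, which gives the procedure.

1. Fit the negative binomial mean b0 + b1 × paternal age + b2 × maternal age, using an identity link. Flag studentized residuals at P < 0.05/N for N trios, using t with N − 3 degrees of freedom.
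2. Above all, plot flagged children's calls by position, looking for one dense interval.
3. Since the parent's minor allele fraction there falls to (1 − f)/(2 − f), seek a low heterozygous-to-homozygous ratio relative to other samples, with sporadic alternate reads at accepted and rejected calls. Copy-neutral loss should act similarly without lowering depth.
4. Resolve doubts in another parental tissue, where heterozygosity should return. Unless filtered, many alleles should be catalogued polymorphisms.
5. Mask the interval. A remainder matching parental ages shows no elevated rate.
6. Discard artifactual and poor-quality trios and refit to expose hidden outliers.

Now compare the exposure groups, retaining dispersed excesses. A significant surplus from one parent, against a baseline of roughly 77% paternal, supports germline origin and warrants checking signatures, treatment and biallelic repair defects. Balanced phasing with too many allele fractions below 0.4 instead suggests mutation after fertilization.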